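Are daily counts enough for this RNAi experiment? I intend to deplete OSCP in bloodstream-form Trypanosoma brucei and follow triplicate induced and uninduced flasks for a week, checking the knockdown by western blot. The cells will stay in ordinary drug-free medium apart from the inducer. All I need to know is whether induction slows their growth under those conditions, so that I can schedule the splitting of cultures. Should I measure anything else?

Counts are enough. Extra tests matter when you want to detect ATPase impairment, because strong OSCP knockdown can leave growth normal. For that purpose you would use carboxyatractyloside, whose IC50 drops tenfold or more against roughly twofold for oligomycin, and confirm with native blots. You are asking only about growth in drug-free medium, which a growth curve measures directly. Keep the cultures in exponential phase, correct for dilutions and compare doubling times across replicates. If the blot confirms depletion and the rates match, split both cultures on the same schedule.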